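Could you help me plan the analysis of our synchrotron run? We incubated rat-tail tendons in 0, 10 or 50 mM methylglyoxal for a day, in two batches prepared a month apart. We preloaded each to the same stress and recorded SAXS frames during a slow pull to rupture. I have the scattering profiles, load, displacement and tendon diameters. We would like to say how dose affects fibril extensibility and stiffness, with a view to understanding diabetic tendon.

Start by comparing the preload period, D₀, across doses, and if it differs, build the analysis on absolute D. Methylglyoxal can reduce D₀ by 1–2 nm, which is much of the distance a native fibril covers before yield. The usual (D − D₀)/D₀ would count recovery of that shortening as added extensibility. Subtracting D₀ without dividing has the same problem, and borrowing the control baseline can give negative strains to fibrils under tension.

1. Weigh each dose's shift in D₀ against your controls' extension to yield. If it is trivial, use ordinary strain. Otherwise, draw stress against D in nanometres for every tendon.

2. Find tissue yield with a 0.2% strain offset and record D there. Look at those profiles, because peaks broaden beyond yield and treated ones may divide into loaded and relaxing populations. Use two Gaussians for any divided peak.

3. For each dose minus control, calculate Δextension = ΔD_yield − ΔD₀. Put confidence intervals on all three terms and show percentage strain beside them. Say that fibrils reach a longer period only where ΔD_yield supports it.

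4. Divide tissue stress by about 0.74, the fibril area fraction, assuming negligible matrix load. Smooth this fibril stress against D and report the maximum slope in MPa/nm. A modulus is that slope times D₀, so it retains a slight dependence on the baseline.

5. Include batch in every group comparison, since stress can vary by around a third between preparations.

6. As a check, convert your strains back with D = D₀(1 + strain). If the doses converge on one yield period, the extra strain is recovered shortening.

When writing up, remember that matching periods do not establish matching molecular strain. Evidence for the size of the shift is also thin and comes from concentrations far above physiological levels, like yours. Measure D₀ in diabetic tendon before extending your conclusions to it.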